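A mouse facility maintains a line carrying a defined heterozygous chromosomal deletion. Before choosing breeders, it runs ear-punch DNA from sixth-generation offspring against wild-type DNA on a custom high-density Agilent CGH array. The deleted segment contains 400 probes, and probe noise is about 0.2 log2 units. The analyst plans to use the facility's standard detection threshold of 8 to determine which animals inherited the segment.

Each probe measures test DNA relative to a two-copy reference. Losing one copy gives an expected value of log2(1/2) = −1. Averaging n probes with independent noise σ gives a standard error of σ/√n, so an interval with mean m has an ADM-2 score of approximately

S = |m| × √n / σ.

At σ = 0.2, a two-probe deletion would score about 7, while an artifact of depth 0.3 over fifty probes would score about 11. In a search for tiny variants, threshold 8 would therefore reject the real event and accept the false one. That search would need a lower threshold, followed by filtering on probe amplitude.

Here, however, n is 400, giving S = 1 × 20 / 0.2 = 100. The formula is approximate, but even half that score would clear the threshold comfortably. No short variant is being sought, so lowering the threshold offers nothing.

The analyst should proceed at 8 and identify carriers by a loss that matches the known boundaries and lies near −1. Animals whose ratios stay near zero across the segment are non-carriers.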